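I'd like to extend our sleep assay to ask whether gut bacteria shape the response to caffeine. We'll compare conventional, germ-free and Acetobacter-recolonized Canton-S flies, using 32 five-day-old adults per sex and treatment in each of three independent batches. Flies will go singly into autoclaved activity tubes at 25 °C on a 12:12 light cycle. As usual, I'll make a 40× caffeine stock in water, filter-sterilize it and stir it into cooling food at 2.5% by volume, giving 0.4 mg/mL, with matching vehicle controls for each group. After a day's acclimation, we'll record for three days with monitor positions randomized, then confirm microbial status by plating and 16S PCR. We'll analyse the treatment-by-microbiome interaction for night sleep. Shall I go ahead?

Your stock works out to 16 mg/mL, against a caffeine solubility of roughly 20 mg/mL at room temperature. It could crystallize in a refrigerator, but making, filtering and using it as you usually do should deliver the intended dose. The 2.5% added water is matched in the vehicle food, and caffeine easily tolerates the heat of cooling medium.

The final concentration is about 2 mM, which should shorten night sleep while leaving room for a microbial effect in either direction. Caffeine can inhibit bacteria, but that generally takes higher concentrations, so I doubt it will clear Acetobacter, and your plating would reveal a substantial loss. Bacterial breakdown of the drug also seems unlikely to matter. A few hundred microlitres of food holds around 100 µg, and the usual fly commensals would have to be efficient caffeine degraders to remove much of that in four days. Germ-free flies may sleep differently to begin with, but their own vehicle controls account for that, while the endpoint checks cover contamination.

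Each batch needs 384 flies, or twelve standard monitors, and you will finish with 96 per sex and condition. If night sleep varies between flies with a standard deviation near 100 minutes, the difference between two groups' caffeine responses will have a standard error of about 20 minutes. You should therefore detect an interaction of around an hour within each sex, provided the batches agree reasonably well.

Yes, go ahead as planned.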